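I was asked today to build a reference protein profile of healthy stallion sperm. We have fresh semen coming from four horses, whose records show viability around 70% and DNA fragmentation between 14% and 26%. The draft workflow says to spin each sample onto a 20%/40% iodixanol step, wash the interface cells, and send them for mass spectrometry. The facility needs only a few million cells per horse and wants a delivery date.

The profile will describe whichever cells I put in the tube, so I need to settle that first. These ejaculates contain plenty of dead and fragmented sperm, and 40% iodixanol holds them up along with the healthy ones. Differences between horses could then simply reflect their shares of damaged cells, and I cannot sort that out after lysis.

I need a boundary at about 1.163 g/ml, which means 30%. I'll extend the gel-free semen 1:1, then add an equal volume of 60% stock. Each tube gets 2 ml of 40%, 2 ml of that mixture and 2 ml of 20%, from the bottom up. After 20 minutes at 1,000 × g at room temperature, I'll lift off the malformed surface cells and take the 20%/30% interface for washing. Losing half or more is affordable here.

This separation has not been widely validated. Before promising a date, I'll check fragmentation, viability, motility and morphology in the input and every band, expecting the damage to collect on the cushion.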